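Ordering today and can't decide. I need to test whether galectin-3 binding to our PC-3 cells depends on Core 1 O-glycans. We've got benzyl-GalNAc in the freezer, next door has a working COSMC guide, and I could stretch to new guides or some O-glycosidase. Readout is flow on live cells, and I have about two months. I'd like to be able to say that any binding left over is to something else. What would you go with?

I'd buy guides against C1GALT1, the Core 1 synthase, plus a rescue construct if you can. Even a complete COSMC knockout may retain some Core 1, because its homolog COSMC2 appears to be a weak backup chaperone. That may not happen in PC-3, but targeting the synthase avoids the doubt. Benzyl-GalNAc inhibits incompletely and perturbs sialylation, while O-glycosidase misses sialylated or extended Core 1, so neither lets you interpret leftover binding.

1. In weeks one to three, electroporate Cas9 and guide, allow about ten days for glycan turnover, and sort VVA-bright cells. A pool saves time and avoids clonal quirks.

2. By week five, confirm editing by sequencing and loss of PNA staining after neuraminidase, which exposes sialylated Core 1. Include no-lectin and galactose-competition controls. If positive cells persist, sort again or clone. If editing fails, combine next door's COSMC guide with a COSMC2-specific one and verify both edits.

3. Use the remaining weeks to compare parental, knockout and guide-resistant rescue cells in three independent runs. Detach with EDTA, strip endogenous galectin with 50 mM lactose, wash thoroughly, and titrate labelled galectin-3 from roughly 0.1 to 3 micromolar for 30 minutes on ice.

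4. Test the remainder with 50 mM lactose during staining, using sucrose as the control. Also try 48 to 72 hours of 10 micromolar kifunensine, since complex N-glycans are the likeliest remaining ligands and could mask a modest O-glycan contribution.

With a complete C1GALT1 knockout, you can call residual binding independent of Core 1-derived O-glycans. Say "Core 1-derived" for any lost binding too, because Core 2 disappears along with Core 1.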